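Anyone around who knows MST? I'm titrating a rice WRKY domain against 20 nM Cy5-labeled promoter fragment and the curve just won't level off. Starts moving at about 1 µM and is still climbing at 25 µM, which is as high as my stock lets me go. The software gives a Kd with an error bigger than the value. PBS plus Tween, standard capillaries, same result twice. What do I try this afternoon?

You're probably seeing weak, nonspecific binding, since WRKY domains usually bind a good W-box at submicromolar concentrations. Don't report that Kd or concentrate the protein further. I'd work through these in order.

1. Rule out an artifact first. Spin the stock for 10 minutes at top speed, then titrate its storage buffer alone, because a glycerol or salt gradient can produce this curve. Bumpy traces suggest aggregation, while shouldered capillary peaks call for coated capillaries.

2. The likeliest real cause is poorly folded protein, as WRKY domains need zinc and reduced cysteines. Desalt into 20 mM HEPES pH 7.4, 75 mM NaCl, 0.5 mM TCEP, 10 µM zinc chloride and 0.05% Tween, and leave it for 30 minutes before titrating. Phosphate precipitates zinc, and the lower salt should strengthen binding.

3. The DNA may lack a usable site. Confirm that it has an intact W-box and is fully double stranded, reannealing if necessary. A long fragment also offers many weak sites that obscure the plateau, so order a 20 to 30 bp W-box duplex and a mutant control.

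The quickest independent check is a native gel of the same samples, scanned for Cy5. A discrete shift that survives poly(dI-dC) suggests specific binding, and you can estimate the Kd from that. A smear only at high protein means nonspecific binding. If a known W-box also fails, make fresh protein with zinc present and no EDTA.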